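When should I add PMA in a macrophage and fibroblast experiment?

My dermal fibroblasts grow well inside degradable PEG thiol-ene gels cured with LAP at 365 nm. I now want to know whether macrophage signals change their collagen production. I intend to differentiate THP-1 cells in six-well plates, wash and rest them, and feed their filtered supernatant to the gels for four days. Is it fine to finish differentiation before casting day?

That timing is fine, and you can differentiate in the plates as usual.

PMA timing matters when the THP-1 cells themselves go into a precursor that is cured by radicals. Macrophages made on plastic may then survive much less well than monocytes, so the default is to embed first and give 200 nM PMA for 72 hours afterward. Reports on that are mixed, so compare viability in both orders if you ever move to an embedded coculture. Here, only filtered supernatant reaches the gels. The macrophages never leave their wells, and you already know that your fibroblasts tolerate casting.

After differentiation, wash the plates thoroughly and rest the cells in PMA-free medium, because leftover PMA can act on fibroblasts directly. Replace the medium, condition it for a fixed interval, and then spin and filter it. Count viable macrophages at collection so that batches can be matched. Give every treated gel the same proportion of conditioned medium, and give control gels medium that was incubated without cells and otherwise handled identically.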